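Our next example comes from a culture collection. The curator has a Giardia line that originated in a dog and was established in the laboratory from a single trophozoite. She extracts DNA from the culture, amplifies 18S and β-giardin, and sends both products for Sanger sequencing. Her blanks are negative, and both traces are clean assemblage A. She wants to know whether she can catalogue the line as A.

Now, when would two matching sequences leave us uneasy? Think about DNA extracted straight from a stool. An animal can harbour several assemblages at once, and each PCR may amplify its favourite. These two assays both tend to overlook B, so their agreement would not exclude it. With that material, we would want a successful GDH or another assay shown to reveal B in a mixture before saying that none was detected.

But look at where her DNA came from. Every cell in that tube descends from one trophozoite. Whatever else the dog carried was left behind when that cell was picked. For primers to hide one member of a mixed infection, there has to be a mixed population in the tube, and she has a clone.

So she reads the results in the ordinary way. She compares each sequence with reference sequences, confirms that the distinguishing positions are covered, and catalogues the line as assemblage A. She needs no further locus for that label, which describes the cultured line alone.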